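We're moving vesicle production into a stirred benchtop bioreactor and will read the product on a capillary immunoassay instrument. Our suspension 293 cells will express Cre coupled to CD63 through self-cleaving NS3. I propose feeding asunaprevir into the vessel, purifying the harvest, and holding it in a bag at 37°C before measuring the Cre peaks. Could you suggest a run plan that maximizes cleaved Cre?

Take asunaprevir out of the feed. Cre vesicles made by suspension 293 cells under that drug contain nearly all their cargo as intact fusion, whereas drug-free production yields cleaved Cre with some fusion left over. Remove the warm hold too. Up to 72 hours at 37°C releases no appreciable additional Cre from either kind.

Transfect in serum-free medium, harvest at 48 hours and purify at 4°C, using differential centrifugation, iodixanol flotation and a PBS wash. Assay promptly or store at −80°C.

On western blots, cleaved Cre runs near 38 kDa and the fusion near 100 kDa. Apparent sizes can shift in capillaries, so assign your peaks using two side flasks. One given 3 µM asunaprevir supplies fusion, and one expressing unanchored Cre supplies a cell lysate marking the small species. Vesicles from that second flask should lack Cre.

Compare cleaved peak areas at equal vesicle input. If the peak is too small for your needs, change to the C1A/S155D DnaB mini-intein. With either cassette, run the reactor without inhibitor and omit the hold.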